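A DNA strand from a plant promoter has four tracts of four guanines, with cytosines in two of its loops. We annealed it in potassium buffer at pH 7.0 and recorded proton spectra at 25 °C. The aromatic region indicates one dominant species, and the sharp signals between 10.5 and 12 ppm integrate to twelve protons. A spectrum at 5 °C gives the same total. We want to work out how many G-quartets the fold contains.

Each quartet has four hydrogen-bonded guanine imino protons. If one proton gives area a, then n quartets give A = 4na, so n = A/(4a). This assumes that every proton gives a visible line.

Now let two loop cytosines pair and stack on an outer quartet. Pairing raises their pKa above the free value of about 4.2, so protonated and neutral pairs can interconvert near neutral pH. The guanines beneath have different shifts in the two states. If switching takes microseconds to milliseconds, all four iminos can broaden into the baseline, leaving A = 4(n − 1)a. Twelve protons therefore fit either three quartets or four. The cold spectrum cannot decide, because cooling may not freeze out the loop motion.

Broadening shrinks when one state dominates, and acid favors the protonated pair. The procedure follows from this.

1. Titrate the already folded sample, recording at 25 °C near pH 4.5, 5.0, 5.8, 6.5, 7.2, 8.3 and 9.4. Do not reanneal, since that changes the conformer mixture.
2. Check that resolved aromatic signals keep their conformer ratios. Iminos that come and go within a persistent fingerprint suggest local exchange, whereas a new peak set suggests refolding.
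3. Choose the fullest spectrum, probably below pH 6. Alkaline points are only supporting evidence, because solvent exchange also removes iminos.
4. Calculate A/(4a) from one conformer's total Hoogsteen imino area and its average resolved one-proton area. Use areas because four protons can share one peak.
5. Confirm each quartet through cyclic H1–H8 NOEs at that pH, assigning overlaps with site-specific nitrogen-15 labels.

If A/a reaches sixteen and the fold survives titration, there are four quartets at pH 7.0 too. The mechanism is inferred from limited evidence, so let the series show whether this fold loses signals, and at what pH.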